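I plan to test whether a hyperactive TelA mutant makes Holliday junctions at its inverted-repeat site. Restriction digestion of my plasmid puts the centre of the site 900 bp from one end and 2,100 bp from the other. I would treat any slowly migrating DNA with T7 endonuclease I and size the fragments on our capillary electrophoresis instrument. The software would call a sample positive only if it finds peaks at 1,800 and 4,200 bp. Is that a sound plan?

That rule could call a real junction negative. T7 endonuclease I can cut these junctions mainly into single arms, so your largest peaks may be at 900 and 2,100 bp. The enzyme probably cuts all four strands. The fragments arise in the digest, so a capillary instrument faces the same problem as a gel.

1. Set five sizing windows. Use 900 and 2,100 bp for single arms, and 1,800, 3,000 and 4,200 bp for two-arm products.
2. After restriction digestion, purify each slow species from a gel. Leftover substrate would otherwise conceal the 3,000 bp product.
3. Digest each species separately with 3 units of T7 endonuclease I at 30 °C for 2 to 10 minutes. Size the products under native conditions, and run a portion on native agarose to follow the slow band.
4. Include junction without nuclease and unreacted linear substrate with nuclease. Confirm too that the mutant does not carry out ordinary telomere resolution, which also yields 900 and 2,100 bp. If any control contains those fragments, trace their source before scoring samples.

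Clear peaks at 1,800 and 4,200 bp with clean controls show that like arms were joined. Single arms tell you nothing about how the sites paired. Should you need that information, try 3, 0.3 and 0.03 units, sampling at about 0.5, 2 and 10 minutes. If two-arm products come first, a milder digest is worth trying. An asymmetric centre is no dependable shortcut, because the same asymmetric site can give either pattern.

Rewrite the rule so that nuclease-dependent loss of the slow species, with linear DNA left intact, counts as support for a junction. If the controls are clean and single arms dominate while some junction is still uncut, accept them as junction products.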